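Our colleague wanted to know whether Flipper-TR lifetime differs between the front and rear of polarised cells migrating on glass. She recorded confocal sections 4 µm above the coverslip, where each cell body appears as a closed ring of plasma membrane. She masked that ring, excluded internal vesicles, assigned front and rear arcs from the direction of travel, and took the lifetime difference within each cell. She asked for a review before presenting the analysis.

Her comparison is sound. Trouble arises in bottom-plane images on rigid substrates, where adhered membrane reads about 0.25 ns below free membrane. Free membrane curving upward at the outline then creates a 1–2 µm high-lifetime rim that can pass for protrusive tension.

Her sections lie 4 µm above the glass, so both arcs are free membrane and no adhered surface enters the comparison. She needs no rim exclusion or actin-arrested baseline. She should summarise the paired differences across cells as planned, and report them as front-to-rear lifetime differences at that height.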